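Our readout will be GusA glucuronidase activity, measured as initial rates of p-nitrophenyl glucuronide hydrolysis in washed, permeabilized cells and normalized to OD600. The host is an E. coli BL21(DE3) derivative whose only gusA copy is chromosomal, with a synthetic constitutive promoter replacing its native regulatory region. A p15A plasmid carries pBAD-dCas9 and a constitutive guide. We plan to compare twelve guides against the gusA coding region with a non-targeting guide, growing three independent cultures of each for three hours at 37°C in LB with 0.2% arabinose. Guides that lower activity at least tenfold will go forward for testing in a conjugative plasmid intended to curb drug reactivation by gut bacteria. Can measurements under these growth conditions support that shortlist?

The measured activity comes from GusA made before repression begins plus GusA made afterward. Because dCas9 blocks transcription without removing existing enzyme, and GusA is stable, the first pool falls mainly by dilution. A tenfold reduction per OD600 therefore requires at least 3.3 doublings after repression takes hold.

In LB at 37°C, BL21 derivatives typically double in about 25 to 30 minutes. Allowing 30 to 60 minutes for dCas9 to accumulate leaves roughly four to six doublings, so inherited enzyme should fall to about 2 to 6% of the control level. A guide that blocks around 92 to 96% of new synthesis would then reach the cutoff. Borderline guides may narrowly miss, but strong guides can pass, which suits a shortlist. This estimate requires growth to continue throughout the incubation, and so depends on the unstated starting density.

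The inducer could also disappear, since BL21(DE3) can consume arabinose. However, 0.2% is 2 g/L, enough to support an OD600 of roughly two even as the sole carbon source. A dilute culture in LB should not exhaust it in three hours, and LB contains too little glucose to keep pBAD repressed. Any leaky dCas9 expression before induction would only give dilution a head start.

The remaining question is whether activity faithfully reports the enzyme left. There is no second gusA copy to supply background, and the synthetic promoter removes native regulation. Permeabilization removes dependence on glucuronide transport, washing removes medium and extracellular enzyme, and initial rates avoid endpoint saturation. Normalization accounts for biomass, while the non-targeting guide shares the general burden of dCas9. A guide that slowed growth would retain more old enzyme, making a false pass by that route unlikely. Performance in gut bacteria is left to the later conjugative test.

These conditions can support the shortlist. The screen should proceed as planned, with cultures started dilute, at an OD600 of about 0.01, so that they keep dividing for the full three hours.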